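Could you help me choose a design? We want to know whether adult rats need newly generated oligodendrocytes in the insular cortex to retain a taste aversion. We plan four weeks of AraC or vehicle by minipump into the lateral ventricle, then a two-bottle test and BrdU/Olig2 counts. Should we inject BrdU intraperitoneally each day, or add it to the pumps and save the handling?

Start with the geography: your drugs enter at one place and have to work at another, with a lot of tissue between. A substance that is removed as it spreads can stay scarce far from its source, however long you supply it, because removal never stops either.

Your source is the ventricle, and the insula lies near the side of the brain. With both drugs in the pump, you could find few labeled cells even in controls, see normal memory after AraC, and dismiss cells that you had neither marked nor suppressed.

In rats, ventricular BrdU and AraC act mainly on progenitors beside the ventricles. They appear to miss lateral regions such as the medial amygdala, probably because they are cleared on the way. That evidence is thin, and for your cells it is a suspicion to test.

So choose the injections, in both groups. General practice suggests 50–200 mg/kg daily, using the lowest dose that gives reliable counts without impairing growth. This does nothing for AraC's reach, so first compare AraC with vehicle, counting the insula and a periventricular control such as the anteroventral periventricular nucleus. Start the memory experiment if both counts fall. If only the control falls, consider local infusion, and validate that too.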